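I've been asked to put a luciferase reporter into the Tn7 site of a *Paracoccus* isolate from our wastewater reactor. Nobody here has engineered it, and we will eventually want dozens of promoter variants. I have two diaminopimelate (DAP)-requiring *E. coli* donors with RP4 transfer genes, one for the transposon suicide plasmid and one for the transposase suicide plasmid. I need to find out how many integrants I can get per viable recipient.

I should try a pEVS104 conjugal helper alongside the ordinary mating on day one. It seems superfluous with two RP4 donors, yet in wild-type *Rhodobacter sphaeroides* the donors alone can give nothing, and the helper recovers integrants. It also raises recovery in *Novosphingobium aromaticivorans*. Nobody knows why, and I can't assume my isolate follows suit.

So I'll split one recipient culture and mate it with and without a DAP-requiring helper, in triplicate, adding a no-transposase control for background resistance. With everything at OD600 3, I'll start from 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. I'll pellet, mate on agar with 300 µM DAP for 4 hours at 30°C, select without DAP, count viable recipients and check junctions by PCR.

That tells me only whether the helper helps. If it clearly raises integrants per recipient, it stays. If both matings fail, I won't write off Tn7. I'll check the donors and selection, then try pre-expressing tnsABCD from a curable plasmid that replicates in *Paracoccus*.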